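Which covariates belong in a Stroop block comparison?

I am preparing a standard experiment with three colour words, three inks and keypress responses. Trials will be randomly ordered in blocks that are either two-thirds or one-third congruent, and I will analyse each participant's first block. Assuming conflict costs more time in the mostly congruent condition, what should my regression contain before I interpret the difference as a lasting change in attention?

People usually add previous-trial congruency, but in first blocks of this task that leaves about half the effect, which then looks like lasting control. Adjusting for whether the word required the same response on its last appearance removes the effect. Because labs disagree on this result, verify it in your dataset.

Within each participant's unfiltered block, look back to that appearance, at whatever distance. Code `match` as +0.5 for the same response and −0.5 otherwise, dropping first appearances. Compare multilevel fits of `congruency * block_type` with and without `match` on the same trials, and consider attention only for whatever interaction survives.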